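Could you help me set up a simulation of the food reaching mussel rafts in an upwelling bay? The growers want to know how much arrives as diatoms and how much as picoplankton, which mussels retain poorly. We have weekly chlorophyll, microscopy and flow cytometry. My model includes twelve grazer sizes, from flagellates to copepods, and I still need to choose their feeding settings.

Modelers usually fit one feeding threshold to chlorophyll, but that can fill a simulated bay with picoplankton while the total looks right. The smallest cells apparently get too much protection.

First, assign each grazer its own threshold, 0.012·V^0.27 mmol C/m³, using its volume V in µm³. Next, subtract this from its total preference-weighted food, and pass only the positive remainder to the feeding curve. Flagellates can then thin the picoplankton while diatoms build up. Finally, compare this version and a uniform-threshold version with your cell counts converted to carbon, because the scaling remains provisional.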